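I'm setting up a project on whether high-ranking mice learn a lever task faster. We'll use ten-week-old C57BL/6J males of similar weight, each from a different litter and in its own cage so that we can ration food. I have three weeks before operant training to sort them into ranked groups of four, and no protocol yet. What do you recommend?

So far your groups exist only on paper. Rank describes how particular individuals treat each other, and where they have no past together, a quick test may return an order before any has taken hold. Repeating that test doesn't guarantee that one will.

The natural choice would be daily tube tests, which work well for cagemates. Among males living apart, however, winners can keep flipping over a week, probably because a meeting in a tube is too little of a territorial dispute. A real link with learning could then vanish among misassigned ranks. This isn't found in every lab, so track reversals yourself.

Use your three weeks to let hierarchies form before you read them. After five to seven days of single housing, run a resident-intruder round robin under dim red light. Each pair meets twice, once in each home cage, for 30 to 60 minutes, which takes about six days. Divide each mouse's time spent fleeing, avoiding, curling up or fending by the pair's total. Expect high scorers to rank low, and don't pick your dominant by attacks or body weight.

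Spend at least the last seven days on tube tournaments, running two round robins daily with the order reversed in the second. Check that pairwise winners repeat more than the half of the time that chance gives, and start lever training only with groups whose ranks are identical over four round robins.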